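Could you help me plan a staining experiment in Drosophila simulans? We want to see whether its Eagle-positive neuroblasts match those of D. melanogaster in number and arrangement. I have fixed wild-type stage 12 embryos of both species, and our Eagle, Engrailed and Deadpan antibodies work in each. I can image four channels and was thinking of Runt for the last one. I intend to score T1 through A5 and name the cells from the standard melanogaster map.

The usual approach is to match cells to NB2-4, NB3-3, NB6-4 and NB7-3 by position, but that list is incomplete even for melanogaster. Its thoracic hemisegments have a fifth Eagle-positive neuroblast, provisionally NB3-4, right where you would look for NB3-3. You could misname that cell in both species, or report a fifth simulans cell as an evolutionary gain.

Give your last channel to Msh, also called Drop. Runt, like Eagle and Engrailed, cannot tell these neighbours apart.

1. Stain both species for Eagle, Msh, Engrailed and Deadpan, checking that the Msh antibody works in simulans. Use stage 12 embryos with delamination finished, because thoracic NB6-4 and NB7-3 die later.
2. Start with melanogaster. Use Deadpan to exclude progeny, then mark off NB6-4 and NB7-3, which are posterior and express Engrailed.
3. Look for three other Eagle-positive neuroblasts in each thoracic hemisegment and two in each abdominal one. Whichever lacks Msh is NB3-3.
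4. Name the Msh-positive cells relative to it. NB2-4 is anterolateral, and thoracic NB3-4 is immediately medial.
5. Confirm in separate stains that NB3-3 has Ems, and that NB3-4 has Eyeless while NB3-3 does not.
6. Expect five cells per thoracic hemisegment, making thirty across T1 to T3. Expect four per abdominal hemisegment if you include the NB6-4 glioblast, and say whether you do. Recheck thoracic fours for faint or merged nuclei.
7. Use each abdomen as an internal control. It should have no neuroblast with both Eagle and Msh medial to NB3-3.
8. Score simulans by the same criteria, treating the melanogaster pattern as a prediction to test.

The evidence for the fifth cell is narrow, and its detection rate is unknown. Hand-score how often you see all five in melanogaster before interpreting an absence in simulans. Report markers beside every name, because "NB3-4" means different things on different maps.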